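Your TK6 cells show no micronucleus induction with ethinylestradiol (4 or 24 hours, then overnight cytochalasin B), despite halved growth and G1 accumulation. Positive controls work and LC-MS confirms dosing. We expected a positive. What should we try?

Try a 48 hour exposure before calling it negative. Estradiol can need about two days to induce micronuclei in TK6, even when one day halves growth. The likely, though unproven, reason is that cells delayed in G1 need longer to reach mitosis with the compound present, which recovery after washout cannot provide. Your G1 accumulation fits, but ethinylestradiol may not behave the same way.

Run 24 and 48 hour treatments side by side, each with its own vehicle control, then wash and add cytochalasin B at 4.5 µg/mL for about 23 hours. Use closely spaced concentrations giving roughly 20 to 55% cytostasis, measured for each schedule by relative population doubling in parallel cultures without cytochalasin B. Halved growth is around the recommended limit, so I wouldn't go higher. Keep cultures below one million cells/mL and score 2,000 to 4,000 binucleates per concentration. A significant, concentration related increase beyond historical control limits counts even if seen only at 48 hours, but report and justify the nonstandard exposure.

The other gap is metabolism, since TK6 cells have little capacity to form catechol estrogens. If you haven't already, add a 4 hour treatment with 1 to 2% S9, using cyclophosphamide as the control.

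If your expectation comes from work in estrogen responsive cells, try MCF-7 in phenol red free medium with stripped serum, with and without fulvestrant, because TK6 is a poor model for receptor driven effects. Otherwise, if longer exposure and S9 change nothing, report it as negative under your conditions. Ethinylestradiol is mostly negative in standard genotoxicity tests, with mixed chromosome findings at high concentrations, and its carcinogenicity is considered largely receptor mediated.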